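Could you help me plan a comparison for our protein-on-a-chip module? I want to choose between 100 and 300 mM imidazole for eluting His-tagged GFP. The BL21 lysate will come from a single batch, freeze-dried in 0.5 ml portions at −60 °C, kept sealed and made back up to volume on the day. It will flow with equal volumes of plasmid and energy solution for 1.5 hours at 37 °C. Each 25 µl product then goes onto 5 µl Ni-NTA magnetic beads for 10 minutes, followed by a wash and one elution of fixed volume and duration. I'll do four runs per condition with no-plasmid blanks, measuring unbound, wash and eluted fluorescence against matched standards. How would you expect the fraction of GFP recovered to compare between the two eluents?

I would expect 300 mM to recover the larger fraction. Imidazole competes with the His tag for nickel, and in one elution of fixed volume and duration, 100 mM usually leaves more protein on the beads.

Could the freeze-dried lysate upset this by losing activity or forming aggregates that foul the beads? It would have to leave almost no measurable GFP, or trap it so that neither eluent could release it. Both are unlikely, as sealed, freeze-dried E. coli lysates generally rehydrate and express well. Any modest loss is shared by both conditions because they use one batch, and expressing recovery as a fraction of the GFP loaded allows for differences in yield.

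So go ahead as planned, with standards in the corresponding buffers. After subtracting blanks, divide the amount eluted by the amount loaded. Unbound and wash fractions should be similar between conditions, since they precede elution. The eluted fraction should be higher at 300 mM, and your four runs will estimate by how much.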